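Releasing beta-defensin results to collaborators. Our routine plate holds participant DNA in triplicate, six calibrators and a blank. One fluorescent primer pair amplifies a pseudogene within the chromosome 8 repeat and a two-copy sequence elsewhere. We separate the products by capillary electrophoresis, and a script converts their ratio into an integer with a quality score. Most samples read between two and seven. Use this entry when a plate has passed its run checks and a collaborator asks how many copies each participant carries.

1. Label the export "Copies detected by one primer pair". Add: "Awaiting independent confirmation. A primer-site variant can lower the count, usually by one." Pseudogenes accumulate such variants, and a copy that cannot amplify is missing from all three wells. An excellent score for three therefore means probably three, possibly four. Never raise a call on suspicion.

2. Measure several other sites in the repeat, including in the best-scoring samples. Run multiplex ligation-dependent probe amplification or about three paralog ratio tests with non-overlapping primers and different reference loci, preferably in functional genes. One variant cannot hide a copy from all of them. Remove the warning where they agree.

3. Record routine count minus independent count, keeping the sign. Noise tends to scatter both ways, whereas missed copies collect at −1, and averaging would conceal that pattern. Also flag doubled ratios, which a failed reference copy could produce.

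4. Amplify discordant DNA with primers outside the routine sites, then clone and sequence it. Cloning separates the copies. About one target clone in N will carry the variant in an N-copy sample, so reading 3N target clones gives roughly a 95% chance of seeing it. Test variant and normal clones under routine conditions, because a mismatch explains the result only if it blocks amplification.

5. Divide missed copies by total copies across all independently typed samples to obtain q. With randomly distributed variants, the undercounting risk is 1 − (1 − q)^N. For illustration, q = 0.02 gives about 8% at four copies and 15% at eight. Recalculate for each population and primer pair, since the rate depends on both.

6. Compare the cohort's distribution with multi-marker data from similar populations, and inspect the script's rejections. Missed copies pull the distribution down, and discarding uncertain high counts can lower it further.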